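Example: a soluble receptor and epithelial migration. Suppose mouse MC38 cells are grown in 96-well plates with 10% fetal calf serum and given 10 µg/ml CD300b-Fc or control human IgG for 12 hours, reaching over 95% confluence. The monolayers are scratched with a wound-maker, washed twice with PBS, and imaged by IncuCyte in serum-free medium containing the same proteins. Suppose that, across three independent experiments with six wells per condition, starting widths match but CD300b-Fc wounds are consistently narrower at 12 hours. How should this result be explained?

The obvious reading is that CD300b-Fc makes MC38 cells move into the gap faster. The wounds start at the same width, the difference recurs across independent experiments, and the IgG control accounts for general effects of adding an Fc-bearing protein.

Dividing cells can also fill a scratch, so could the protein simply be increasing proliferation? For that to explain the result, treated wells would need to produce substantially more cells than controls within the assay. The conditions leave little room for this. MC38 cells take very roughly 15–24 hours to double with serum and space, whereas these are crowded, deprived of serum and followed for only 12 hours. Some cells already committed to division will complete it, but that happens in both groups, and only the difference between them counts. Extra growth during pretreatment is also limited as an explanation, because both groups are scratched as essentially complete monolayers. Over this interval, the edge advances mainly by cells spreading and crawling. Proliferation would be a much stronger contender in an assay run for two days in full serum.

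The migration reading therefore holds. CD300b-Fc speeds wound closure in MC38 monolayers, and the best explanation is that it promotes movement of the cells into the cleared area. Because this occurs in a culture of MC38 cells alone, the effect reflects an action on those cells and does not require immune cells.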